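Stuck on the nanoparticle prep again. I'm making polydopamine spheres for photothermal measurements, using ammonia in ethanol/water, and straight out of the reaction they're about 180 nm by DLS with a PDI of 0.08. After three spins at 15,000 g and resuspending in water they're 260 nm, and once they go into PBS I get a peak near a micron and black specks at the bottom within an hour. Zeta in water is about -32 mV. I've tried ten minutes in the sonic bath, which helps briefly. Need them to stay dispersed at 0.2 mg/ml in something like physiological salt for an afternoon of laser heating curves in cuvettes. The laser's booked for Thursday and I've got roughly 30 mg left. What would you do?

I'd PEGylate them. Your spheres are stabilised only by charge, which PBS screens, so sonication can't last. The rise to 260 nm suggests that pelleting is also making small clusters.

Take 5 mg, sonicate cold until the size stops falling, and dilute to 0.5 to 1 mg/ml in 10 mM Tris, pH 8.5, without salt. Add 10 to 25 mg of 5 kDa methoxy PEG thiol (PEG amine also works) and stir overnight at room temperature. Wash twice in water at about 8,000 g for 10 to 15 minutes, spinning longer if the supernatant stays dark. Resuspend fully in water and add concentrated PBS last.

If you can't get PEG in time, incubate the particles in water with 2 to 5 mg/ml BSA for an hour, then add the salt, leaving the BSA in. Keep those runs below about 50 °C to avoid denaturing it. I'd try this on 2 mg in parallel anyway.

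By Wednesday, test both at 0.2 mg/ml in PBS, checking DLS and absorbance at your laser wavelength over four hours and after one heating cycle. Use whichever holds steady without specks, and scale up if needed. If neither does, measure in water on Thursday, which still gives a valid photothermal efficiency. Either way, run a matching particle-free blank and recheck the concentration, since washing loses material.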